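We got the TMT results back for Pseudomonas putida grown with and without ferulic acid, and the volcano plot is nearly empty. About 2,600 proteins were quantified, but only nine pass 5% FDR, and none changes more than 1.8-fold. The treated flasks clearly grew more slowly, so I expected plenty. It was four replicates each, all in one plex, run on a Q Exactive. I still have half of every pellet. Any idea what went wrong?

My best bet is ratio compression. A Q Exactive quantifies TMT at MS2, where co-isolated peptides pull ratios towards one, especially without fractionation. Still, a 1.8-fold ceiling is severe enough that I'd also check for a labelling mix-up.

First look up Fcs, Ech, Vdh and VanAB, which ferulate should strongly induce, and inspect their individual channels alongside a PCA.

1. If they rise consistently but slightly, suspect compression. Reanalyse using spectra with isolation interference below about 30% and average reporter signal-to-noise above 10. If the ratios widen, separate any leftover labelled pool into 8 to 12 high-pH fractions and rerun with a narrower isolation window, around 0.7 to 1.2 m/z as your model allows.

2. If they are high in the wrong channels, check the sample map against your records, correct it and redo the statistics.

3. If replicates scatter, check preparation. Search with TMT as a variable modification to confirm labelling above 95%, and compare channel totals. Normalise modest loading differences, and prepare fresh digests if labelling failed.

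4. If they are flat or missing, the pathway may not have been induced. Rich medium can repress aromatic catabolism, or the ferulate may have gone by harvest. Unneutralised acid or solvent could also explain slow growth. In that case, regrow in minimal medium with matched pH and solvent, and harvest in mid-exponential phase at equal OD.

If reanalysis doesn't settle it, use part of each remaining pellet for label-free DIA, which avoids reporter compression. Large changes there would implicate the TMT workflow, while another flat result would point to the cultures.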